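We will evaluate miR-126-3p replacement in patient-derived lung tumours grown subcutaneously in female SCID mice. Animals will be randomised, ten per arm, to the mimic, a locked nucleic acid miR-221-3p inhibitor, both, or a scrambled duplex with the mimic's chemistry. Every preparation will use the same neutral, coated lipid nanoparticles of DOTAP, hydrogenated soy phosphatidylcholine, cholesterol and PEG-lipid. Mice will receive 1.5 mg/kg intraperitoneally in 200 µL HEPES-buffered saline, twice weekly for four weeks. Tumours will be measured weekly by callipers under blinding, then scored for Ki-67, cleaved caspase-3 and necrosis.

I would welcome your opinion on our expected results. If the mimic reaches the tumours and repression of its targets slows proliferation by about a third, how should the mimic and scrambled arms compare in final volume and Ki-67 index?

My first question is whether repeated dosing could slow tumours through inflammation, since SCID mice retain macrophages, NK cells and interferon responses. However, the scrambled duplex shares the chemistry, carrier and schedule, so most of that effect appears in both arms. A sequence-specific response is possible, but it would have to be strong and sustained to rival the assumed slowing, which seems unlikely with these neutral, coated particles.

I also wonder about the readouts. Callipers assume that volume tracks viable tumour, whereas patient-derived grafts contain stroma and necrosis. These could blunt the difference, but would hardly erase it, and necrosis is being scored. Ki-67 measures the cycling fraction, so it falls less if cells simply cycle more slowly. Reduced growth signalling should send some out of cycle, though.

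I therefore expect smaller tumours and a lower Ki-67 index with the mimic. As a rough estimate, if controls double two or three times in four weeks and net growth slows by a third, mimic tumours will finish at about 50–65% of control volume, while still growing. Ki-67 in viable tumour should fall by up to about a third, for example from 60% to 40–50%.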